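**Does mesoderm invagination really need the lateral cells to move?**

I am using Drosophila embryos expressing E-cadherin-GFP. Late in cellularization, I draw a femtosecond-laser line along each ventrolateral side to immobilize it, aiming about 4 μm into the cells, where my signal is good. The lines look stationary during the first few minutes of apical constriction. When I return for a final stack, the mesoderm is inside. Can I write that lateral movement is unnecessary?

**Best answer:** Not yet, because your lines probably let go while you were away. Treatment 2–5 μm into the tissue gives temporary resistance, followed by detachment and fairly normal movement. Losing just one side can allow late invagination. Your early frames cannot exclude this, as the flanks only begin their main shift about six minutes after ventral apices have shrunk by 20%.

Repeat the experiment with the focus right where the apical surface touches the vitelline membrane. That position gives a hold lasting through invagination. Refocus along each anterior–posterior line to stay on the curved contact. With a 1,030 nm, 50 MHz source and a 1.1 NA water objective, try 40 ms exposures and about 200 mW at the filled back aperture.

Then film continuously, and examine left and right kymographs separately for renewed ventral motion. With both sides secure, expect constriction without internalization.

The depth effect is known from practice, and release times aren't predictable. You therefore can't rescue your existing embryos by assuming how long they held.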